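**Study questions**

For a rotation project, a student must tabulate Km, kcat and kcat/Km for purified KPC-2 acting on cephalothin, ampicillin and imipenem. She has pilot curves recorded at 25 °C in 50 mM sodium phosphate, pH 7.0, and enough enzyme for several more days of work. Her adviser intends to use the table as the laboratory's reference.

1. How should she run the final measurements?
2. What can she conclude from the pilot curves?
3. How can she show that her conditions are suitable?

**Answer 1.** She should replace the phosphate with 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. To make 500 mL, she weighs out 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, and brings the solution to pH 7.0 with NaOH at 25 °C. The HEPES must stay dilute because high concentrations also increase Km. Her stocks should contribute no more than about 0.5 mM phosphate, which keeps the predicted bias under 10%.

**Answer 2.** They give only apparent constants. Phosphate acts as a competitive inhibitor of KPC-2, with Ki close to 7 mM, so the predicted multiplier on Km is 1 + 50/7, or about eight. The kcat should change little, leaving kcat/Km severalfold too low. Any inhibitor she tested would also look weaker than it is. None of this spoils the shape of a saturation curve. She should not divide every Km by eight, because the evidence is firmest for cephalothin. Ampicillin and imipenem move in the same direction, but she needs to measure how far.

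**Answer 3.** She should treat the buffer as a candidate inhibitor. First, she prepares it at 10, 20, 50 and 100 mM with identical pH. Second, she works out each ionic strength as I = ½Σcz², summing concentration times squared charge over all ions and counterions, and levels the differences with NaCl, since salt alone alters rates. Third, she measures replicate saturation curves in every solution.

Next, she fits the whole set to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is the buffer concentration. She also fits mixed inhibition, in which the denominator's [S] is multiplied by (1 + [B]/Ki′), and compares the models with an extra-sum-of-squares F-test. Finally, she inspects the individual fits, where a growing Km and stable kcat indicate competition. Her conditions are suitable if the working concentration is well below Ki.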